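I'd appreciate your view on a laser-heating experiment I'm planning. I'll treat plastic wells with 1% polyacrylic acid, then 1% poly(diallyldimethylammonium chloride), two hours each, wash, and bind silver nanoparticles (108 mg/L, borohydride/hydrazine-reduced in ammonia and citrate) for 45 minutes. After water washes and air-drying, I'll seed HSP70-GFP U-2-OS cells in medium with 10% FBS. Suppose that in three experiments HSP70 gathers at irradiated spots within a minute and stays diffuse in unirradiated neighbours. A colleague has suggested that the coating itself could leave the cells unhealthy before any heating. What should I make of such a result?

Rapid HSP70-GFP accumulation reports existing chaperone binding to locally unfolded protein, since a minute is too short for new synthesis. The question is whether an unhealthy culture could produce that pattern without heating.

Silver ions, free polycation and residual hydrazine can all harm cells. Here, however, washing removes soluble reagents, the polycation is bound to the polyacid, only an adsorbed layer of silver remains, and chloride and serum proteins limit free silver ions. Any remaining toxicity would affect irradiated cells and neighbours alike, causing rounding, detachment or widespread foci. It would not pick out the laser's position and timing. Mild background stress could alter sensitivity, but could not create this contrast.

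Direct photodamage could give a local signal, but is unlikely with modest visible illumination, which silver absorbs far more strongly than cells do. Ordinary bleaching would leave a dark spot. Identical irradiation on silver-free wells would confirm the dependence on particles.

The result would therefore support local HSP70 recruitment to protein damage from plasmonic heating. Diffuse HSP70 in well-spread neighbours on the same coating argues against the colleague's concern as an explanation, and the coating need not be changed.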